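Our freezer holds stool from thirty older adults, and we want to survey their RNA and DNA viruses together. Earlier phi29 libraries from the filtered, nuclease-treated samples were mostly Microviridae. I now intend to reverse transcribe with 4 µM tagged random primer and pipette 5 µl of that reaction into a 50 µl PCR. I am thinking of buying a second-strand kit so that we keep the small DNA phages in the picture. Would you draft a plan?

You will probably keep those phages without the kit, and they may take most of your reads. This form of sequence-independent single-primer amplification (SISPA) recovers single-stranded DNA from enriched stool. The likely explanation, still untested, is that reverse transcriptase copies these readily primed genomes and leftover primer provides the second tag during PCR.

First, trace that primer. Multiply its starting concentration by the volume transferred and divide by the PCR volume: 4 µM × 5 / 50 gives at most 0.4 µM. That is ample for priming, so introducing a cleanup could alter what you recover.

Second, plan depth on the assumption that each participant's Microviridae share will match or somewhat exceed their phi29 share. This rests on little evidence, and reports from other labs are mixed. Check a few extracts with and without second-strand synthesis, expecting little difference. Keep comparisons within participants, because variation between people is usually larger. An occasional participant will be richer in double-stranded viruses. Revisit the forecast if you skip enrichment, change specimen type, or adopt heat denaturation with tagged Klenow extension.

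Third, match the preparation to the aim. SISPA suits your combined survey and may yield more viral reads. Keep the phi29 data, which may offer longer contigs, more finished genomes, and fewer ribosomal reads.

Fourth, map against your own assemblies plus a gut virus catalog, adding RNA virus references so that a database gap does not look like absence. Tabulate families and genome types, then tabulate again with Microviridae and Caudoviricetes removed to see the smaller groups.

Finally, reserve unamplified extract. Seeing Microviridae dominate again will not show that the earlier result was accurate, since the preparations may share a preference. For abundance claims, use quantitative PCR on that reserve or include known single- and double-stranded spike-ins. An ordinary unamplified library cannot decide the matter, because it misses much single-stranded DNA.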